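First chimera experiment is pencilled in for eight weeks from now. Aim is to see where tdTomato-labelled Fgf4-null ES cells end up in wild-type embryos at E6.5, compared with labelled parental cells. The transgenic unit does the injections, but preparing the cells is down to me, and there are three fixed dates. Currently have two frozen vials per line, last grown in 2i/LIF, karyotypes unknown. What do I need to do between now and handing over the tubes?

Thaw one vial per line now and get karyotyping and pathogen testing moving, because a failure there takes longest to fix. Ask the unit this week about required tests, host stage, cell numbers, injection medium and licence cover.

Grow the nulls on fibronectin in 2i/LIF plus 10% FBS from the thaw, as they can slow severely in long-term serum-free 2i/LIF. Treat the parent the same way so serum history matches. The nulls may still lag, so set splits and seeding from counts.

- In weeks 1 and 2, expand, freeze at least six vials per line and submit mycoplasma and mouse pathogen samples.
- In weeks 2 to 4, count at least 30 spreads per line, aiming for 70 to 80% or more with 40 chromosomes. Confirm genotype and uniform tdTomato. If a line fails, use another clone or subclone immediately. If they still need labelling, do that first and test the labelled clones.
- In weeks 5 and 6, rehearse the thaw and harvest, and check that tdTomato survives differentiation.
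- About a week before each date, or earlier if the rehearsal calls for it, thaw a tested vial and passage twice. Feed both lines with serum-free 2i/LIF for at least the last day.
- On the day, dissociate small, domed colonies with Accutase, wash and strain. Hand over a few hundred thousand single cells per line on ice in HEPES-buffered medium, ideally within an hour.

Inject both lines at matched passage and cell number on every date, so a bad session doesn't look like a phenotype. Confirm that dissections are timed from the recipient's plug. Host FGF4 may rescue the nulls, so normal epiblast contribution would be a plausible result.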